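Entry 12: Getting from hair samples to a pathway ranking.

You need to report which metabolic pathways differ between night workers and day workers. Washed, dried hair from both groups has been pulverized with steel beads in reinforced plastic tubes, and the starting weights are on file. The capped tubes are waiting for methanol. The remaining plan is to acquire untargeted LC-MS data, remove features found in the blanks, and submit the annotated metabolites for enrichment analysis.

Each intensity in an LC-MS feature table arises from a compound ionizing in competition with whatever elutes beside it. Milling scratches even reinforced tubes, and methanol added to them extracts plastic contaminants that join this competition. Metabolites can then weaken or vanish, taking their pathways down the ranking. A blank filter removes contaminant peaks but cannot recover those metabolites.

Act before any solvent goes in. Tip each dry powder into a clean, tared tube without the beads, and record its mass. Do not scrape or rinse out the remainder. Add 1 mL of methanol to the new tube and sonicate on ice for one hour, then continue the preparation.

Build the enrichment input from intensity divided by transferred powder mass, because the starting weights include hair left behind. Drop features below three times their level in blanks that were milled and mock-transferred.

Support for the transfer is limited, so gauge its benefit by comparing feature counts and total signal in those blanks with blanks extracted in milled tubes. If samples have already received methanol in their milling tubes, prepare spare hair where possible.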